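Someone sorting astrocytes from mouse brain would naturally assume that everything stained by the astrocyte marker ACSA-2 is an astrocyte. Yet the dimly stained material brings neuronal and blood vessel RNA with it, possibly because astrocyte membrane clings to other cells, and the resulting profile credits astrocytes with their neighbours' genes.

A prion diagnostician might equally take a small protein band to mean BSE. When goat samples are tested in different mouse lines, however, scrapie can give that band too, and BSE sometimes lacks it. The mechanisms differ, but both workers are trusting one identifier further than it has earned.

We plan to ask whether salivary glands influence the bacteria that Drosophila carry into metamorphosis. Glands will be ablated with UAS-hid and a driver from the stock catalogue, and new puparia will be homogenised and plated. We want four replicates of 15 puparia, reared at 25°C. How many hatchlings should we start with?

The answer depends on survival, and survival depends on the driver. Its catalogue description is our single identifier, and whatever else it reaches corresponds to the contaminating cells. Here those cells die, so no later cleanup is possible. With hid, AB1, C147, T155 and 34B leave no larvae alive, probably because vital tissues express them. Extra replicates would most likely be extra empty vials. Settle the driver before the numbers.

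1. Use GawB-derived hsp70-Gal4 without heat shock. Verify with nuclear GFP that its constitutive activity is confined to the glands.
2. Keep the hid cross at 25°C, never reaching 30°C, and give all groups fresh, moist yeast paste.
3. In a pilot, confirm gland loss and measure the fraction p of hatchlings that pupariate, as no rate is established.
4. Start at least 15/p hatchlings per replicate, or 60/p altogether, taking the lower confidence limit for p.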